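Within half an hour of meeting the cytokine IL-13, a B cell adds phosphate to the protein STAT6. This looks like a response under way. However, a truncated receptor, abundant in some donors, permits that signal while suppressing later ones, so ranking donors by it promotes poor responders.

A clear ring around a Pseudomonas colony on milk agar misleads in a similar fashion. It shows that one protein-digesting enzyme is secreted, although living on that protein takes another as well. Mutants dependent on their neighbours are thus scored as contributors. In each case, a necessary step is mistaken for a sufficient one.

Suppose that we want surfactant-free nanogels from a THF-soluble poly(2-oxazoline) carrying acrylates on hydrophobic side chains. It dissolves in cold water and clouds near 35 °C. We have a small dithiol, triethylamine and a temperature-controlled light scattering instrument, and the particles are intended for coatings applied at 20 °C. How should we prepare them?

It would be natural to try several routes and choose the smallest particles in the hot reaction mixture. But collapse, like the phosphate or the ring, is only the opening step. Crosslinking is the later requirement, and a ranking by hot size could favour a route that never achieves it.

Which route to try first must come from chemical experience. With an acrylated poly[oligo(ethylene glycol) methacrylate], aqueous heating gives aggregates that dissolve on cooling, whereas dripping from THF gives lasting nanogels, probably by trapping the reagents beside the acrylates. Whether this carries over must be tested.

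Begin with polymer in THF at 0.5 mg/mL, adding dithiol at one thiol per acrylate and catalytic triethylamine. Drip it promptly into three volumes of vigorously stirred, salt-free water at 70 °C, and hold for two hours, vented in a hood. Follow size and intensity down to 20 °C and back. If the particles vanish, recheck the acrylate content and adjust the dithiol and catalyst, selecting for survival in the cold.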